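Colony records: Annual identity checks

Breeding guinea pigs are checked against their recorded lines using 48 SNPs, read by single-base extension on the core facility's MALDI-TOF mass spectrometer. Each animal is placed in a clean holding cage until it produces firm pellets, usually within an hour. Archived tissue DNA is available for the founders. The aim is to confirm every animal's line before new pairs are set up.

1. Validate this procedure on a few founders, comparing calls with tissue and fixing the shaking time and force. Its support comes from koalas, so performance here needs confirming.
2. Bring wide tubes containing 800 µL of CD1 lysis buffer to the cage. Surface cells must be collected before freezing, because pellets frozen dry and shaved afterwards can fail at most loci. A mass spectrometer still depends on amplifiable host DNA.
3. Shake one fresh pellet in each capped tube, keeping it whole. Movement washes the cells off, and still buffer gives little benefit.
4. Take out the pellet and save the liquid. This probably excludes most feed residue and inhibitors.
5. Hold the tubes on ice and move them promptly to −20°C to preserve the DNA.
6. Start the PowerFecal Pro extraction directly from the liquid within a month, as longer storage has not been validated.
7. Divide each sample's no-calls by 48 and resample animals above the facility's threshold. DNA concentration is no substitute, since it includes gut bacteria. Compare duplicate pellets to catch incorrect calls.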